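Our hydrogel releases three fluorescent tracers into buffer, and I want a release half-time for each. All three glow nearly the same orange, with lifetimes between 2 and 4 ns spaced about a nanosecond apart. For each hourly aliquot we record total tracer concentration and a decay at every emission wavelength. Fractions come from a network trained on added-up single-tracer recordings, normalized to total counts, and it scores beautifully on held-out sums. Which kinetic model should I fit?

**Accepted answer:** Hold off on kinetics. Your normalization retains spectral shape, so slight mismatches between aliquots and summed recordings can be read as composition. A released tracer could appear almost absent, however good the held-out score.

Retrain with every wavelength's decay rescaled to start near 1, doing this after adding the references. Exclude a fixed set of faint wavelengths, since rescaling magnifies their noise. Give the aliquots the same treatment.

This remedy hasn't been widely tested. Run prepared tracer blends through the old and new networks, and fit release curves once you can recover those blends.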